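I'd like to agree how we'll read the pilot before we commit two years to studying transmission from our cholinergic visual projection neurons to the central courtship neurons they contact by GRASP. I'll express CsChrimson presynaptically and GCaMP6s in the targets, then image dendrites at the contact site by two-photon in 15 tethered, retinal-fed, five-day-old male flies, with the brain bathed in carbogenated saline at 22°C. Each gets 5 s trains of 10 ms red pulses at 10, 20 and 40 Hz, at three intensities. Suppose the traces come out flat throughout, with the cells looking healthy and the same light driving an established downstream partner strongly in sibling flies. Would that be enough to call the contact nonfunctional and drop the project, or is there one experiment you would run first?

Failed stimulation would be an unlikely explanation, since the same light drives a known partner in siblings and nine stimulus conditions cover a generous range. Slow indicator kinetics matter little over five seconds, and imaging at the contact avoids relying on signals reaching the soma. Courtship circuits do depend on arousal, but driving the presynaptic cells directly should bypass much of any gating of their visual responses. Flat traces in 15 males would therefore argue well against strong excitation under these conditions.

Those conditions, however, include every other input the targets receive. Dendritic calcium reflects their combined effect, so an inert contact and a working contact on a strongly inhibited cell could give the same trace. An inhibited cell looks healthy, and the positive control is a different cell with different inputs. Even recording voltage could miss transmission if inhibition acts on these particular terminals. Separating the two readings requires taking the inhibition away.

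Nothing in the pilot predicts which reading is true. The knowledge that complete masking actually occurs is empirical: in living flies, an anatomically supported connection can give no calcium signal under varied stimulation, yet respond in the dendrites after disinhibition.

The experiment to run first is therefore the same imaging after 15 minutes in 150 to 300 µM picrotoxin plus 50 µM CGP54626, with the drugs kept in the bath. These block inhibitory chloride channels and GABA-B receptors, which a cholinergic contact should not need, and the doses are starting values with a narrow basis. Because the treatment also releases spontaneous activity, a response counts only if it is locked to the stimulus and absent in treated siblings raised without retinal. That result would keep the project alive. Flat traces in ordinary saline would not be enough to end it.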